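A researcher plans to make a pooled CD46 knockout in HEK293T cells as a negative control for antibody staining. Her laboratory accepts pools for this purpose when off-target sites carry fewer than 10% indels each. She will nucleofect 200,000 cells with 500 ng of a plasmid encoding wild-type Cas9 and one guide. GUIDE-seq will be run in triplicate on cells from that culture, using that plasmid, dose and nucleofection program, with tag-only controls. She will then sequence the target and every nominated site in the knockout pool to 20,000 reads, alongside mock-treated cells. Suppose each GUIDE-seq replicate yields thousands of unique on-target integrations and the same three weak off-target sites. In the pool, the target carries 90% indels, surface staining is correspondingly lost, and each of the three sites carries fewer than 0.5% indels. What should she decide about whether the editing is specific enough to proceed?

A short list of off-target sites is reassuring only if the search could have found more. GUIDE-seq depends on a tag entering cells and being captured at breaks, so poor delivery can make a careless guide look clean. Here, thousands of unique on-target integrations in every replicate show that capture worked. Recovering the same three weak sites each time shows that the assay repeatedly detects minor cutting, while the tag-only controls identify breaks unrelated to Cas9.

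The next question is whether the search represents the actual knockout. Off-target activity depends on the cell type and on how much Cas9 is present for how long. Wild-type Cas9 expressed from a plasmid can persist for days, which gives it time to cut imperfect matches. However, she uses the same culture, plasmid, dose and program for both experiments, so that exposure is already part of the test.

Tag counts are also not indel frequencies, which is why she sequences the pool directly. At 20,000 reads, a site edited at 10% would give about 2,000 altered reads, whereas hers each give fewer than 100. Sequencing error might blur the difference between 0.1% and 0.3%, and the mock sample helps with that, but it cannot plausibly conceal a twentyfold gap. Nor are the low values explained by failed editing, since the target carries 90% indels and staining falls accordingly.

Could a site have escaped nomination altogether? A rarely cut one could. But a site cut often enough to reach 10% indels would be expected to capture many tags, and it is very unlikely to be missed three times by an assay that consistently finds sites edited below 0.5%. Her laboratory's standard does not require the absence of every rare event. That suits the purpose, because rare changes scattered through a pool should have little influence on its overall staining.

She can conclude with high confidence that the editing meets her laboratory's specificity standard, and she should go ahead and use the pool as her negative control.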